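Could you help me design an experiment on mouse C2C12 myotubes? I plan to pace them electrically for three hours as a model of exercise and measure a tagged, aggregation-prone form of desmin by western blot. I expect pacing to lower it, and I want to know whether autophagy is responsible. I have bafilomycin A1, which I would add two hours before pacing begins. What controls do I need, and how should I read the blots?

Most people would confirm that bafilomycin raises LC3-II in resting myotubes and then trust it in paced ones. That pilot cannot tell you whether the block survives pacing. In bafilomycin-treated SH-SY5Y cells, electrical stimulation can bring LC3-II down to about vehicle level, probably by weakening the block. Myotubes may behave differently, but if they share the problem, you could call desmin loss autophagy-independent without having a working block. Test the drug during pacing.

1. Use myotubes carrying your actual desmin construct, and set up four groups: sham with vehicle, sham with bafilomycin, paced with vehicle and paced with bafilomycin.
2. Handle the shams identically, including electrodes and time outside the incubator, but pass no current.
3. Keep the drug present for all five hours, pacing during the last three.
4. Harvest every dish as pacing ends, as a precaution against markers building up again.
5. Blot for desmin and LC3-II, normalized for loading. Do not rely on p62 or LAMP-1 staining, which can fall only modestly.
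6. Subtract vehicle LC3-II from bafilomycin LC3-II, once for the shams and once for the paced dishes. Comparing these two rises is the key step.

If the shams show no clear rise, fix the drug or assay first. If the rise is clearly smaller with pacing, the block is unverified. Rule out cell damage, then try a different dose, followed by another way of blocking autophagy. Either may fail too, so give each the same four-group test.

Now read the desmin. If bafilomycin abolishes the loss caused by pacing, conclude that lysosomes are involved. If loss continues and the LC3-II rise is clear and at least as large with pacing as without, count that as evidence against autophagy. If loss continues and the rise shrinks, leave autophagy open and work on getting a block that holds.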